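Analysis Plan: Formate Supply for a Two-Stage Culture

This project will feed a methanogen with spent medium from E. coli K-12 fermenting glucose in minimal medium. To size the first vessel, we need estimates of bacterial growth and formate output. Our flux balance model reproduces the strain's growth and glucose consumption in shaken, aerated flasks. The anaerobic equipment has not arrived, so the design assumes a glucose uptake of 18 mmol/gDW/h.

Besides closing oxygen uptake, we will replace both aerobically fitted ATP maintenance parameters. Together they charge about 70 mmol/gDW/h in fast aerobic growth, whereas fermentation requires about 20, with little dependence on growth rate. Retaining them could underpredict growth by a third to a half and exaggerate formate supply.

Lacking anaerobic data, we will set growth-associated maintenance near zero, preserving ATP used as a building block, and non-growth-associated maintenance near 20 mmol/gDW/h. We will vary both to show sensitivity. Support from other laboratories is mixed, so we will check growth and formate in our first run.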